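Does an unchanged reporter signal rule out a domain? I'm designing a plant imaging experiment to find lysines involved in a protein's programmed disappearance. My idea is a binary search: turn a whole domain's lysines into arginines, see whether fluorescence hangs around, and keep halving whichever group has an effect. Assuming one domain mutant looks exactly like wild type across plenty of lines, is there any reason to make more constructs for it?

Yes, make more. A binary search assumes that a group tests positive whenever it contains a positive member. Lysine substitutions break that rule in histone H1.1-RFP in Arabidopsis female spore mother cells: a large folded-domain block is depleted normally, while one of its members alone makes the protein persist. How far this extends to other proteins is unsettled, so don't exclude your domain. Extra lines would only repeat the measurement on the same block.

Search by evidence instead:

1. Order the lysines by support for ubiquitination, including proteomics from other tissues.
2. Convert roughly the top six to arginine.
3. If that construct persists, test the likeliest site alone and the others together. If it doesn't, try individual sites or other small groups.
4. Compare each with wild type in the same system, scoring several independent lines blind and sequencing surprising negatives.

For the domain you describe, build its highest-ranked single mutant first. Image it with the block and wild type when wild type is depleted, and follow up that lysine if its signal remains.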